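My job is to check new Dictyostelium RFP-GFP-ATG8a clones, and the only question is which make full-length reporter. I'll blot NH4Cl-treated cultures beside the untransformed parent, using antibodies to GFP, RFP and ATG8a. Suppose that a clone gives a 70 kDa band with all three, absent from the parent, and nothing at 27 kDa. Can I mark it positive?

The missing fragment makes me pause, because a product that takes an extra reaction can be absent while the underlying process runs well. These cells can digest ATG8a and leave RFP-GFP joined at about 54 kDa. If I were scoring autophagy by free GFP, I could get zero everywhere and overlook a defect.

But that error needs my conclusion to rest on a breakdown product. Mine rests on the intact protein. The fluorophores may well stay paired after cleavage, and that can't undo a band of the right size carrying all three parts.

I'll read the blot in the ordinary way, and mark every clone with that 70 kDa band as making full-length reporter.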